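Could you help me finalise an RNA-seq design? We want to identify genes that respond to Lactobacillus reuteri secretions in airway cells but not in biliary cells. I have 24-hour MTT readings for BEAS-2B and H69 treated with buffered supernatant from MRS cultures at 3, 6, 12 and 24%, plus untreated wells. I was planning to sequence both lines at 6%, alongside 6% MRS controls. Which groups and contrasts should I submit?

Settle the dose before preparing libraries. Expect MRS itself to cut the BEAS-2B MTT signal by half at about 3%, while H69 withstands roughly tenfold more. At 6%, you would probably be comparing badly injured airway cells with fairly healthy biliary cells. Subtracting the MRS control cannot recover the response that healthy cells would have given.

1. Run another MTT plate with sterile, pH-matched MRS and supernatant side by side at 4, 2, 1, 0.5, 0.25, 0.125 and 0.0625%. Match the medium, cell density and timing planned for sequencing. My estimates have a narrow evidence base, and this plate checks them.

2. Divide blank-corrected readings by the blank-corrected untreated value. Choose the highest dose at which broth keeps both lines at 0.9 or above, even if it is well under 1%.

3. At that dose, prepare independent replicates of untreated, broth and supernatant groups for each line.

4. Contrast supernatant with broth within each line, then test the interaction between line and treatment. Use broth versus untreated to reveal expression changes that MTT misses.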